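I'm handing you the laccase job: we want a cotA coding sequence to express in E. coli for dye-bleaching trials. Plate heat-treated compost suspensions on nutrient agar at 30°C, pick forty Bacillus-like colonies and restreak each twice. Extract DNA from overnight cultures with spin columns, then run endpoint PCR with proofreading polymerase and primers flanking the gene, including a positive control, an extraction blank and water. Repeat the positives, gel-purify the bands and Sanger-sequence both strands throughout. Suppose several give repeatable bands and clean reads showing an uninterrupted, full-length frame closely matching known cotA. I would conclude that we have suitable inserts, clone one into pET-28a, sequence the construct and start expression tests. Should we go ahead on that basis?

The first thing to check is whether the reads can cover the gene. The cotA frame is roughly 1.5 kb, while a good Sanger read gives roughly 700 to 900 bases, so two end reads would barely meet. However, sequencing both strands throughout implies internal primers, and amplifying from the flanks means the gene's ends come from the isolate itself.

Polymerase errors are a small risk. At roughly one error per million bases per doubling, 1,500 bases and 25 doublings would leave about 4% of molecules altered. Direct sequencing reads the consensus, and sequencing the construct catches an unlucky clone. Mixed templates are unlikely after two restreaks and clean traces. Carryover from the positive control should generally show in the blanks, and is a poor explanation for repeatable bands in particular isolates if those blanks are clean. Incomplete lysis or mismatched primers could lose some of the forty candidates, but you need only one good insert and are making no claim about prevalence.

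Copper supply could become limiting later. CotA needs four copper atoms per molecule, and E. coli keeps free cytoplasmic copper very low, so strong expression can yield partly unloaded enzyme. That belongs to the expression tests you propose, along with solubility, and does not undermine the choice of insert. Likewise, sequence similarity cannot show which dyes the enzyme will bleach, but your conclusion leaves that to the trials.

I see little risk that these results would mislead you, and am confident that they would justify calling the inserts suitable. Go ahead as planned: clone one into pET-28a, sequence the construct and start expression tests.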